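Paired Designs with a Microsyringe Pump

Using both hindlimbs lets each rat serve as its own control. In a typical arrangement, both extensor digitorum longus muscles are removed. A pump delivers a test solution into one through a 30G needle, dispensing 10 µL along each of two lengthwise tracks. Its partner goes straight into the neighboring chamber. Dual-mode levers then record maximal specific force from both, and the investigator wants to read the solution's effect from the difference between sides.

Only one side has been pierced. However gently the pump runs, expect those two tracks to remove roughly 30% of maximal specific force, although the needle's area suggests a few percent. Dry insertion causes the same loss, and 20 µL of saline makes no detectable addition. Pairing cannot cancel this injury. Give the partner vehicle through identical tracks, then divide test force by partner force at 100–200 Hz, since lower frequencies can conceal damage. The estimate is thinly supported, so check it with untreated, needle-only and vehicle muscles handled for equal times.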